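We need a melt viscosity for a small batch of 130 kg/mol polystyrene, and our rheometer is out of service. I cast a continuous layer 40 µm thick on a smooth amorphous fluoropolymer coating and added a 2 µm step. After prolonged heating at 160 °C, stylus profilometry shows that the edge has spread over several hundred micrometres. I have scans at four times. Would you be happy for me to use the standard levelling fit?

Yes, go ahead. Wall slip matters on this coating when films are around a micrometre thick or less, because long polystyrene chains have a slip length b near 300–350 nm. Your layer is 40 µm thick. With h₀ as the base plus half the step, the speed-up 1 + 3b/h₀ is only about 1.02, so slip is negligible for your purpose. Fix the measured thicknesses, fit the no-slip equation for the ratio of surface tension to viscosity, and divide the surface tension by that ratio. Confirm as usual that the scans overlap against x/t^(1/4).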